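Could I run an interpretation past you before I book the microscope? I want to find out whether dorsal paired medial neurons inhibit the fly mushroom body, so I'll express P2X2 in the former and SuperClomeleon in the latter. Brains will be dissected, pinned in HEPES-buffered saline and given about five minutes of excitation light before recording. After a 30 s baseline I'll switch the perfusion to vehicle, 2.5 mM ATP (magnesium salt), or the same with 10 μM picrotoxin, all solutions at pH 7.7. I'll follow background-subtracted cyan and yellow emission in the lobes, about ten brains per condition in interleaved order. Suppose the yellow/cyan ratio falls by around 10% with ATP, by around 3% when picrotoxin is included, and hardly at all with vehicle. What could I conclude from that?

I'm picturing a Kenyon cell through this experiment. It is dissected into saline, pinned and illuminated for five minutes. Its yellow and cyan fluorophores bleach at different rates, but the fastest drift should be over before the baseline starts. The vehicle brains get the same light and perfusion switch and barely change, so drift or handling cannot plausibly supply a 10% fall.

Then millimolar ATP arrives. Could the cell respond without any help from the DPM neurons? Flies have no native P2X receptors, the magnesium salt limits chelation of the saline's divalent ions, and the pH is matched. Breakdown to adenosine could have some effect, but to explain the result it would have to produce a large, mostly picrotoxin-sensitive signal. I think that is unlikely. A few brains lacking P2X2 expression would confirm it, and would be most useful for interpreting the remaining 3%.

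Next I wonder whether the cell is acidifying, since that also quenches the sensor's yellow fluorophore. Matching the bath doesn't fix intracellular pH. But picrotoxin leaves P2X2 activation in place and removes about 70% of the response, which points to ligand-gated chloride channels. Bicarbonate leaving through those channels could contribute, but should be modest in HEPES saline and would still reflect their opening. The residual could simply be incomplete block, especially as picrotoxin arrives together with ATP, so I'd pre-incubate it.

I would conclude that activating DPM neurons raises chloride in the mushroom body lobes, largely through picrotoxin-sensitive channels, which is good evidence of inhibition and consistent with GABA-A-type receptors such as Rdl. Yellow falling while cyan rises would support the expected loss of FRET. I wouldn't yet claim a direct synapse or a particular receptor, since an intermediate neuron could contribute and picrotoxin also blocks glutamate-gated chloride channels. I'd book the microscope.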